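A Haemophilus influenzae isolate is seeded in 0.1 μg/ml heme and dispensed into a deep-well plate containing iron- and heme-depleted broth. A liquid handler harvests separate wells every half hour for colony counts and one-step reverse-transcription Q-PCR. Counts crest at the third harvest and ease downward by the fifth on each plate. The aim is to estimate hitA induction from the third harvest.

Colonies record which cells can recover on rich agar, whereas RNA reflects their condition at harvest. Starved cells depend on stored heme, which probably runs short before recovery fails. Hence RNA can be too erratic for Q-PCR while counts peak, and even a slight later decline makes the third harvest suspect.

Because reserves come from the seed, correct that first, trying about 2 μg/ml heme. Require sustained counts well beyond sampling and clear induction. Since the onset is uncertain, also require matching RNA and transcript yields across independent cultures at every harvest.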